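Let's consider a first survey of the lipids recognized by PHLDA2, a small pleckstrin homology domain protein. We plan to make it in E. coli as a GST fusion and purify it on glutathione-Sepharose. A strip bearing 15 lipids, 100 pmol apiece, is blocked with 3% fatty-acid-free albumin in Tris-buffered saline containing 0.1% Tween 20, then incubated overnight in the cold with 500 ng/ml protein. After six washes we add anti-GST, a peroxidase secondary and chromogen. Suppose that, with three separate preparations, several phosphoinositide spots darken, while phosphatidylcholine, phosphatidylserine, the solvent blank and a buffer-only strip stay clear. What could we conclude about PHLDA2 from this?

If I imagine this result later proving wrong, where would the error have entered? The buffer-only strip clears the antibodies and chromogen, and the blank clears the solvent, but neither separates PHLDA2 from its tag. Three preparations would all reproduce a signal caused by GST.

For that to explain the pattern, GST would have to stay on phosphoinositides through albumin blocking, detergent and six washes. With a fusion of roughly 43 kDa, 500 ng/ml is only about 12 nM. GST alone is ordinarily blank under such conditions, whereas phosphoinositide binding is a familiar property of pleckstrin homology domains. I think the tag is an unlikely source. A matched GST strip is a cheap confirmation, but its absence doesn't overturn my reading.

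The more plausible route to error is reading too much into the darkness of the spots. GST dimerizes, and dried lipid presents densely packed headgroups, so a weak interaction can be held by two domains at once. Different lipids also remain on the strip to different extents. Those effects could readily reorder spot intensities and exaggerate apparent affinity, although they still require the protein to bind something.

Could that something simply be negative charge? The clear phosphatidylserine spot argues against sticking to any anionic lipid. Phosphoinositides carry considerably more charge, however, so electrostatics may contribute to the preference. That affects how I explain the binding more than whether it occurs.

I would conclude that PHLDA2, as a GST fusion, binds several immobilized phosphoinositides in vitro, in preference to phosphatidylcholine and phosphatidylserine, consistent with a fairly broad-specificity pleckstrin homology domain. That is a sound result for a first survey. It does not establish affinities or a physiological ligand, for which I would next test tag-free protein on liposomes and examine localization in cells.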